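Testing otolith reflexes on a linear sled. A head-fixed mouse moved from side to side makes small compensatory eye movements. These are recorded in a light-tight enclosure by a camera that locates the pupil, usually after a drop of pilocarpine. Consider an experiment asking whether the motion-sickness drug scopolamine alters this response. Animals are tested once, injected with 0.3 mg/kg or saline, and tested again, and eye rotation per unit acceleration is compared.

The injection reaches the iris as well as the brain. Two muscles set pupil size: a sphincter under muscarinic control and a dilator under adrenergic control. With the sphincter's receptors occupied by scopolamine, pilocarpine loses much of its effect, and the pupil can remain too wide to locate reliably. Any other muscarinic agonist faces the same obstacle.

The remedy is to lessen the dilator's pull too. Pilocarpine is supplemented with brimonidine 0.2%/timolol 0.5%, in which the alpha-2 agonist brimonidine suppresses noradrenaline release. Both preparations belong in every sled session, including first tests and saline controls, or their effects become inseparable from those of scopolamine.

A provisional schedule places 1–2 μL of brimonidine/timolol on the eye at injection and an equal volume of 1–2% pilocarpine five minutes afterward. Excess is blotted each time, and testing begins some 15 minutes later. Neither this schedule nor the advantage over pilocarpine alone has been formally validated, so tracking should first be confirmed in darkness under scopolamine. Pupil diameter, alertness and temperature are monitored throughout.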